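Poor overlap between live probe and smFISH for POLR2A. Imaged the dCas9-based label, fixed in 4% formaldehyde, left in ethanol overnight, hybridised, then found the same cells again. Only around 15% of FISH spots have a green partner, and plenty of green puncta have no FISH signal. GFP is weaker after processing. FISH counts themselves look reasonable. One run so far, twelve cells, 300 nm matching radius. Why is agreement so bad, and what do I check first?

The likeliest problem is comparing live and fixed positions, since mRNAs can move well beyond 300 nm in seconds. First compare GFP and FISH imaged together after fixation, using your existing sample if enough GFP survives. Much better overlap there points to movement or alignment.

1. Movement and shrinkage break the matches. Fix on the stage and score fixed GFP against FISH. Correct channel offsets with multicolour beads, and look for a consistent displacement between neighbouring spots.
2. Processing is costing you GFP, through ethanol and probably formamide. Replace the ethanol with 0.1% Triton X-100 for five to ten minutes, and recover the signal with anti-GFP staining under RNase-free conditions.
3. Many green puncta may be aggregates or nonspecific binding. If a non-targeting guide gives similar puncta, lower dCas9 expression.
4. Labelling may be incomplete. One GFP per transcript is rarely visible above background, so use several guides or a brighter tag. If nucleoli are bright, dCas9 may also be short of guide, so try a plasmid with two U6 cassettes for each of three target sites, each site with its matching PAMmer.

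Report matching in both directions, and estimate chance overlap by shifting one channel a couple of microns within each cell. Widening the radius also raises chance matches.

Repeat with the gentler processing and non-targeting control before judging the probe. If overlap stays near chance, trust the FISH and consider an MS2 knock-in for live imaging.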